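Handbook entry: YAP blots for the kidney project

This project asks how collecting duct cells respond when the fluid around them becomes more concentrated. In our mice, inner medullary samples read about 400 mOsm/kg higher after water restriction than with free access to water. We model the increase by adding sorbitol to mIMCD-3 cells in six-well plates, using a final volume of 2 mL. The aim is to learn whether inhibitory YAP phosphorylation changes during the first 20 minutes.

The usual approach is to apply a standard 0.2 to 0.5 M sorbitol shock, which can give the wrong sign when the tissue's own disturbance is mild. Colon regenerating after DSS, for example, gains only the equivalent of 0.1 M. Twenty minutes at that dose lowers YAP phosphorylation through OXSR1, apparently without NLK, and target expression rises, whereas 0.2 M or more increases phosphorylation. Our measured rise is 400 mOsm/kg, well inside the standard range, so the usual treatment is appropriate.

1. Use 0.4 M sorbitol. Each added mM supplies about 1 mOsm/kg, so this matches the size of the increase in our animals.

2. Seed all wells equally and treat them at the same confluence. Crowding changes Hippo signaling on its own.

3. Mix 0.8 mL of 1 M sorbitol made in medium with 1.2 mL of medium per well, warm it, and exchange it for the old medium. Give controls 2 mL of warm plain medium so that both groups experience the exchange.

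4. Lyse at 20 minutes in cold buffer with phosphatase inhibitors. These preserve the phosphorylation present at harvest.

5. Measure phospho-S127 and phospho-S381 against total YAP, which corrects for differences in YAP abundance. Expect increased phosphorylation, because stress of this strength activates LATS.

6. Measure CTGF and CYR61 in parallel wells before making claims about transcription. NLK can send YAP briefly into the nucleus under strong stress even while inhibitory phosphorylation rises.

7. On the first run, include 0, 0.05, 0.1, 0.2 and 0.4 M at the same time point. Reports of the dose response are mixed across labs, so confirm the direction in this line, then continue with 0.4 M for routine work.

8. Report the result as an acute response to sorbitol. The medulla concentrates mainly salt and urea over hours, and other solutes or longer exposures need their own checks.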